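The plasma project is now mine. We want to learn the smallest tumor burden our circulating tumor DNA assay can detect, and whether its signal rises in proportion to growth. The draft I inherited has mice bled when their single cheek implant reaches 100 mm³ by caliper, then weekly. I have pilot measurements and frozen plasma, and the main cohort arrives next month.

I should pair every bleed with CT, taking volume from an automated comparison of the two cheeks. Calipers there pinch so much ordinary muscle that 100 mm³ may mean hardly any tumor, even when read twice and blind. I could blame the assay for missing something barely present, then compare its rise against badly understated growth.

I will establish CT's floor on tumor-free mice and call our detection limit approximate, because absolute CT accuracy is unconfirmed. Without scans, I will bleed on fixed days and abandon both the size limit and growth ratios.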